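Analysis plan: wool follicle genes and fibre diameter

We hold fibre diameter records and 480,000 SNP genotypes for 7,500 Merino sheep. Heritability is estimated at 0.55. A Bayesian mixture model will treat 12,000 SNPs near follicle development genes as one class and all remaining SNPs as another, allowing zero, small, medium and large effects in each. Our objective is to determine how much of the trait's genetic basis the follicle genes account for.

Fitted counts will be interpreted only after calibration. Through linkage disequilibrium, the larger class can collect small effects that originate in follicle genes. This can involve a small minority of fitted effects or most of them, so no external correction will be applied.

We will tabulate mean counts by class and component across five chains. We will then generate phenotypes from all 7,500 real genotypes at heritability 0.55, retaining both classes and placing 0%, 20%, 40%, 60% or 80% of causal variants outside the annotation. Ten replicates per scenario will be fitted with unchanged settings.

Every scenario that reproduces the observed table will be reported. Should the 0% scenario qualify, we will conclude that the counts cannot establish an outside contribution, without claiming that none exists. Outside counts and variance will be discounted only where calibration reveals substantial leakage.

To nominate missed loci, we will sum inclusion probabilities in 50 kb windows and seek well-supported large effects in weak linkage disequilibrium with the annotation. Validation accuracy will be compared with that of a model without classes.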